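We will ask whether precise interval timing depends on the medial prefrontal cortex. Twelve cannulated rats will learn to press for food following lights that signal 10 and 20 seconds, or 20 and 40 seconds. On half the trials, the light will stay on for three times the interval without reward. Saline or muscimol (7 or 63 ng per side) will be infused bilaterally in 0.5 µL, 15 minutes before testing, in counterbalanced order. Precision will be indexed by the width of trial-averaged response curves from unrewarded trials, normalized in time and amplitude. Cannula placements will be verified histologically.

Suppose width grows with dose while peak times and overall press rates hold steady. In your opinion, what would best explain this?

Stable peak times argue against a faster or slower clock, and stable press rates argue against a general motor or motivational deficit. Counterbalancing makes practice an unlikely source of the dose effect.

A wider average curve could reflect either longer bouts of pressing or bouts whose timing varies more between trials. That distinction would matter for a claim about bout length, which would need single-trial start and stop times. Here the question is precision, and both patterns mean that pressing is less tightly tied to the target time.

The best explanation is that inactivating medial prefrontal cortex reduces timing precision in a dose-dependent way while leaving average accuracy intact.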